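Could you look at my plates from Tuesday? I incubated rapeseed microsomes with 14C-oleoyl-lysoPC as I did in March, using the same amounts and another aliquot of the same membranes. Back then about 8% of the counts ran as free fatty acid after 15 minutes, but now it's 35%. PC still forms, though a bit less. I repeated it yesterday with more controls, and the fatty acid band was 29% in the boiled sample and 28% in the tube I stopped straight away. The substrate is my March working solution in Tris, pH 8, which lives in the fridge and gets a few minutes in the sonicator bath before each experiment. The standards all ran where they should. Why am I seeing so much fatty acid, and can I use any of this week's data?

Your lysoPC working solution has almost certainly hydrolysed. I can't see the plates, but 28% fatty acid at time zero and 29% with boiled membranes say it was there before the assay began. Prolonged storage in water at pH 8 cleaves the ester, and warming in the sonicator or microbial growth would speed that up.

To confirm, run the working solution on TLC without membranes, beside the original stock. Expect about 28% fatty acid. If it is clean, take substrate alone through your extraction and replace the stop reagents and solvents if the band appears.

Make a new solution from the stock if that is clean. Otherwise, reorder or repurify by TLC. Store it in the supplier's solvent at −20 °C, and dry down only what you need for the day, vortexing it into buffer. Keep a zero-time tube in every run.

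This week's data are partly usable. Subtracting the blank leaves 6 to 7% fatty acid, or about 9% of the intact substrate, close to March's 8%, so your membranes look fine. Having roughly 28% less lysoPC could also explain the lower PC. Comparisons within a run are reasonable as preliminary results, but repeat anything you want to publish as a rate, because the substrate concentration was low, free oleate was present, and Tuesday's correction relies on another day's blanks.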